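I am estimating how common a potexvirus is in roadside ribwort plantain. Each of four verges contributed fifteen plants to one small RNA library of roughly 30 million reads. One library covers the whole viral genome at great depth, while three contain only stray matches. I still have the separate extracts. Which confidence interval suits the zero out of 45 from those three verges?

Run RT-PCR on all four pools before calculating any interval, because you have not measured zero out of 45. Infected plants can make so few viral small RNAs that a deep library misses a largely infected pool. Silencing activity varies, so your strong verge cannot calibrate the others.

Use primers matching your assembly, include positive and negative controls, and sequence the products. Test every extract from pools that amplify, then report positives over plants tested with an exact binomial interval. Without that work, the number infected remains undetermined.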